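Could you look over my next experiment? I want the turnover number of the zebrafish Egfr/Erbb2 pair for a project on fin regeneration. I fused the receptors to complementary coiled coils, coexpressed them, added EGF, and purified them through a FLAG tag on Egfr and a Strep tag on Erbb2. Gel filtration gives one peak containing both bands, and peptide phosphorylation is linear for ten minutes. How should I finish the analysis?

Measure composition first, because even this purification can leave about half the dimers as Egfr homodimers. Obtain the Egfr:Erbb2 molar ratio R by quantitative mass spectrometry. With only those two dimers present, the heterodimer fraction is f = 2/(R + 1). Assay Egfr homodimers under identical conditions. Assuming independent contributions, heterodimer turnover is [observed turnover − (1 − f) × homodimer turnover]/f. Replacing human EGFR's dimerization arm disrupts homodimers while sparing HER2 binding and phosphorylation, so try that as a cross-check, validating it in zebrafish. Meanwhile, attribute your rate to the preparation.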